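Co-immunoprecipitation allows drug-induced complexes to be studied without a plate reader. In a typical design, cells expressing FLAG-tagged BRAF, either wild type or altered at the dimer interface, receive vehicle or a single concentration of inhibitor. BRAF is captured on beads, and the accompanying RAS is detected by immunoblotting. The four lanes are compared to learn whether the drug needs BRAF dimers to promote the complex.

A missing RAS band has two explanations that input controls cannot separate. The mutant may have failed to dimerize, or it may have bound too little inhibitor. Interface changes can affect the pocket, and R509H typically binds type I inhibitors several times less tightly while binding type II normally.

Before reading the blot, therefore, determine the chosen drug's affinity for each purified kinase domain. Displace a fluorescent ATP-site tracer under conditions of negligible depletion and compute Ki = IC50 / (1 + [tracer]/Kd), where Kd is the tracer's value on that same protein. Repeat this whenever the drug changes.

Replace the single treatment with a dose series wide enough to cover any affinity loss, and compare midpoints and absolute band intensities. Check dimerization in intact cells at those doses, since weak dimers can separate during washing.

Given unchanged affinity and abolished dimers, an absent band supports a requirement and a persistent band supports independence. If either control fails, report the bands without assigning a mechanism.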